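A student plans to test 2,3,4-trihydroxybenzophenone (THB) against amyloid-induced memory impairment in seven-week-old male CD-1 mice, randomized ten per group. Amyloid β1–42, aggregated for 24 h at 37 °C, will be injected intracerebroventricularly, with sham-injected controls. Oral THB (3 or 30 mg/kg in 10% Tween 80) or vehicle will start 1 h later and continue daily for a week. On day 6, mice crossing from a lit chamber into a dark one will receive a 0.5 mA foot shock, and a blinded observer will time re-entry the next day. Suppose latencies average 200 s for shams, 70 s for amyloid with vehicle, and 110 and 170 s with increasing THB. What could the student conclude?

Passive avoidance depends on how unpleasant the shock was as well as how well it is remembered, and both treatments are present at training. Could pain sensitivity produce this pattern? Amyloid would have to blunt the shock enough to cut latency by about two thirds, and THB would have to restore sensitivity with increasing dose. That is unlikely, because 0.5 mA is well above a mouse's usual flinch threshold and this amyloid treatment is not expected to cause profound analgesia. Any analgesic action of THB would tend to shorten latencies, the opposite of your result. Noting flinches and vocalization during training is a sufficient check.

Sedation could also lengthen latencies, but it would need to add about 100 s at the high dose. Untrained mice typically enter the dark within a few tens of seconds, so sluggishness on that scale should be obvious in the day 6 entry times. Nothing here suggests it, and recording those times costs nothing.

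Provided the differences hold statistically, the student can conclude that oral THB dose-dependently reduces amyloid-induced impairment of passive avoidance memory in these mice. The low dose recovers about 30% of the 130 s deficit and the high dose about 75%. Since treatment starts an hour after amyloid and spans training and testing, this supports protection in an acute model, without establishing the mechanism, the stage of memory affected, or reversal of an established deficit.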